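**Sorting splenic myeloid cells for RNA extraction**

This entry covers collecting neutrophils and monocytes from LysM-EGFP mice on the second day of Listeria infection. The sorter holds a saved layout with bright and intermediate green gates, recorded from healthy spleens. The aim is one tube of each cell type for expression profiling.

1. Sort CD11b-positive cells by antibodies, collecting Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. Their EGFP levels largely overlap in established infection, so the saved gates would collect mixtures.
2. Overlay both populations' EGFP histograms beside those of a healthy control at identical settings. Evidence for the convergence is limited, and brightness indicates identity only under conditions you have checked.
3. Label tubes sorted by EGFP alone as myelomonocytic unless separation was confirmed, because their RNA cannot be assigned to either subset.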